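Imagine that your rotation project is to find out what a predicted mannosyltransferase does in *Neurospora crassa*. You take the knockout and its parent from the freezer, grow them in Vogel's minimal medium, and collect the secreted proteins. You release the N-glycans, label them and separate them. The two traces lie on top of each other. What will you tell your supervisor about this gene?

You can say very little yet, because nothing shows that the parent was using it. Consider *Aspergillus fumigatus*. In Sabouraud broth, the wild type builds extra glycans that require Och1. In minimal medium, those glycans are undetectable. Choosing the cleaner medium erases the whole difference.

So your next experiment varies the medium. Keep Vogel's, and add several others, since we cannot assume that one fungus predicts another. For Sabouraud, use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Are you worried about glycans in the broth? Split one batch among the strains and analyse an uninoculated flask too.

Then add a third strain, the knockout with the gene restored under a constitutive promoter, and read each trace far past the Man9 standard. A real product appears in the parent and the restored strain, but in neither knockout nor blank. Should it appear only in the restored strain, you have a capable enzyme that probably goes unused. Should all three agree, investigate expression and redundancy.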